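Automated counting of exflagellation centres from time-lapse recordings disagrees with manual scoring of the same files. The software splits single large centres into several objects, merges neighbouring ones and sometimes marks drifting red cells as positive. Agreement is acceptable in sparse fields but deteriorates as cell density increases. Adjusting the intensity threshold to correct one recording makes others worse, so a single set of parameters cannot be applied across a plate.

Detect centres by local motion, because intensity thresholds fail once cells touch. Register the frames to remove drift, normalise brightness, then average the absolute frame-to-frame differences over two to three seconds. Centres flicker in place, so reject signals that travel or appear only briefly.

Smooth this motion map with a Gaussian sigma of about one red cell diameter, then count peaks at least one centre radius apart to limit splitting. A watershed seeded from those peaks separates neighbours. Set the threshold relative to each recording's background, starting at the median plus five median absolute deviations.

Tune on manually scored sparse and dense recordings, then validate on separate files. If crowded fields still fail, score those manually and dilute future samples to an even monolayer, with a fixed settling time.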